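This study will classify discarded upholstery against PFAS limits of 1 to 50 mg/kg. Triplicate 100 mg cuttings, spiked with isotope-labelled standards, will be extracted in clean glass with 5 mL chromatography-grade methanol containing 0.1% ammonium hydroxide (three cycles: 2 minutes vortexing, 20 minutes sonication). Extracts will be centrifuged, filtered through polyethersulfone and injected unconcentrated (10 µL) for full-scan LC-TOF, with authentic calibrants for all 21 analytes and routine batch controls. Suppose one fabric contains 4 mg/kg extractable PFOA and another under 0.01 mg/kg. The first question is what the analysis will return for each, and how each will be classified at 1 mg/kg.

Solvents, filters and fluoropolymer instrument parts can all contribute PFOA, so background needs comparing with the concentrations expected here. With 100 mg in 5 mL, the 1 mg/kg limit corresponds to 20 ng/mL, and the two fabrics to 80 ng/mL and under 0.2 ng/mL. Pooling three fresh 5 mL portions would divide each figure by three. Background with clean glass, good methanol and no concentration step should be roughly a few tenths of a ng/mL or less. To push the cleaner fabric over the limit, contamination would have to add about 100 ng per extraction, which is far above that level and would be obvious in the batch blanks. It will not affect either classification.

The first fabric should therefore return close to 4 mg/kg, with the labelled standards correcting for losses and ion suppression, and will be classified as exceeding the limit. The second should give no peak or a trace, probably reported as below the quantification limit, and will be classified as below 1 mg/kg for PFOA.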